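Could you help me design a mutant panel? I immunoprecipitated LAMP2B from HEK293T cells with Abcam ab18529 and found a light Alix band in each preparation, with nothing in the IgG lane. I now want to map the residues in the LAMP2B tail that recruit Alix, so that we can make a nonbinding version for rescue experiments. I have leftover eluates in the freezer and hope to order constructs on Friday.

Hold the order until you know that LAMP2B recruits Alix. The antibody ab18529 also precipitates substantial LAMP2A, which associates with Alix and CD63. That could give you a repeatable light band and a clean IgG lane, and you would be mutating the wrong tail.

1. Probe your frozen eluates with the LAMP2A antibody ab18528. A band means that capture was mixed. Pan-LAMP2 cannot answer this, because the isoforms co-migrate.
2. If capture was mixed, knock out LAMP2A alone by targeting exon 9A. Check that LAMP2B and Alix remain in the input, then repeat the pulldown beside parental cells.
3. Proceed to mapping only if Alix persists without LAMP2A and disappears from pulldowns of cells lacking LAMP2B. If Alix is lost with LAMP2A, its recovery depended on that isoform.

The cross-reactivity evidence is qualitative and from one human line, so your own blot matters. Should the association hold, express tagged mutants near endogenous levels with their tails free, and capture them through the tag, since tail mutations could alter antibody binding.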